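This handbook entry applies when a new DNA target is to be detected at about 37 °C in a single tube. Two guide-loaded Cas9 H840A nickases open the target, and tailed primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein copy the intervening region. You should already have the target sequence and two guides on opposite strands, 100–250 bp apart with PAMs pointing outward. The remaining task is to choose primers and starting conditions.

Give each primer a 3′ overhang past the protospacer whose own predicted melting temperature (Tm) exceeds 50 °C.

1. Place the nicking site in a 5′ tail, so that copying can restart repeatedly.
2. Follow it with about 16 flap-complementary bases. These get copying started, and their Tm is forgiving, with 40–56 °C being acceptable.
3. Extend into the region between the guides, typically by 15–25 bases, and calculate the nearest-neighbor Tm of that extension separately. First-round strands apparently terminate against the opposite Cas9, leaving this as the only segment able to bind them. A whole-primer Tm counts bases with no partner and can approve primers that never amplify exponentially.
4. Preincubate with Cas9 for 15 minutes to expose the flaps, then amplify for 90 minutes with each primer at 50 nM.
5. Use 2 µM gene 32 protein, or 8 µM for genomic DNA with its long single-stranded regions. This protein destabilizes duplexes, so do not skimp on step 3.
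6. Include a no-Cas9 control and use an internal probe, because primer dimers increase at low input.
7. Test a range of overhangs when changing temperature or enzymes, because the threshold is empirical.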